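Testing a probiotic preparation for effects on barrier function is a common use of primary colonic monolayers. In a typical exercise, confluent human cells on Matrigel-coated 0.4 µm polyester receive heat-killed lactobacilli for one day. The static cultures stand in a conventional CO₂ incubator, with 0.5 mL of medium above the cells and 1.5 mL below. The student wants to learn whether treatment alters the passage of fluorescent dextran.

The choice of membrane follows from the conditions during exposure. Standard inserts become unreliable when colonic cells face anaerobic gas and are fed only from beneath, particularly with live bacteria present. Such work calls for 8 µm polyester bearing an anchored, dried collagen film. Here the cells remain submerged in oxygenated medium, so the ordinary insert is appropriate.

Assign treated and vehicle wells within each donor. After exposure, add a known concentration of dextran apically and sample the basal medium at several times, correcting for the volume withdrawn. Convert fluorescence to amount using a standard curve.

Calculate apparent permeability as P = (dQ/dt)/(A × C₀), where dQ/dt is the linear rate of basal accumulation, A is membrane area, and C₀ is the starting apical concentration. Include a coated, cell-free insert to confirm that the epithelium provides most of the resistance. Inspect each sheet across its full width, because a small handling tear can dominate the flux. Finally, report the treated-to-vehicle permeability ratio for each donor.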